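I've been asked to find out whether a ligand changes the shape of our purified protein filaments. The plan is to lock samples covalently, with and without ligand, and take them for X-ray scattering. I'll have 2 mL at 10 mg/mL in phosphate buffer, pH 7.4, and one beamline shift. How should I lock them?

I'd be reading shape through a chemical treatment, and fragile structures can be remodelled as they set. Routine fixation strips fine projections from sea urchin embryo cells, for instance, while leaving a convincing stain. My filaments are the fragile part here, though their risk is clumping and disorder. I could blame the ligand for extra mass, or lose its real effect.

So I won't borrow the cell recipe, since 1% formaldehyde can aggregate purified protein and disrupt assemblies within ten minutes. Even 0.1% buys only about 20 minutes. BS³ at 1-10 mM leaves curves essentially unchanged for up to an hour. I'll pilot fresh 1 mM BS³ for 30 minutes, quench with 50 mM Tris, pH 8, confirm linkage on a gel, and overlay each state's curve on its own untreated control.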